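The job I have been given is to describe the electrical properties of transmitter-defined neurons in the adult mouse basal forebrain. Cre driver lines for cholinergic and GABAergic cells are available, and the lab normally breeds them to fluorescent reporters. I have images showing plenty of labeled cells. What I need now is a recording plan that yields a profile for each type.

A few correctly identified cells are worth more to me than complete coverage. Breeding in a reporter marks every cell that has ever expressed Cre, whereas injecting an adult with Cre-dependent AAV reveals only subsequent activity. Whether that matters depends on the driver and region.

With ChAT-Cre in this region, both routes usually give an overwhelmingly cholinergic population, so either will do. With Vgat-IRES-Cre, our breeding habit could spoil the profile, because the cross can also mark the majority of cholinergic neurons. I will use virus for that line, delivering about 30 nl of a fluorophore-only vector at roughly eight weeks and patching four weeks afterward.

Findings are not uniform across labs or individual mice, so validation comes first. For either cholinergic label, I will immunostain for ChAT and look for at least 95% of fluorescent cells in the recording area to be positive. The GABAergic label needs Vgat in situ hybridization. I will also reject crossed animals with obvious stray expression and make sure injected Cre-negative littermates show essentially no fluorescence.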